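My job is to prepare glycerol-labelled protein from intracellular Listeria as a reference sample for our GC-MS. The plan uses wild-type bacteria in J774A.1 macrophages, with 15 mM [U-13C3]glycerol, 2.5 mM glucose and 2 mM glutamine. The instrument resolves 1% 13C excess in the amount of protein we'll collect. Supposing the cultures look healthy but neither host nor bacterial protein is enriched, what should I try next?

The natural worry is too little material, but we can resolve 1% at this scale, and successful labelling should give roughly ten times that in bacterial alanine.

What bothers me more is the supply route. I'd be feeding one organism through another, while offering the outer one the fuel it normally lives on. A cell in that position may take up little of the alternative, and everything inside it then goes without label. Nothing would look wrong, because the cell is still being fed.

Here the macrophage stands between the glycerol and the bacteria, and it has glucose available. Blank host protein would point to a delivery failure. If I responded by pooling more flasks, I'd spend expensive tracer on more unlabelled protein, and might decide that the reference can't be made.

In these cells, even 2.5 mM glucose can wipe out labelling from glycerol in both partners. Inhibited uptake is the probable reason, though it hasn't been shown, and I know of no safe lower concentration. Since living on glycerol harms the macrophages, I have to protect them by limiting the time.

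I'll grow them in ordinary medium, wash at infection, and change to glucose-free RPMI with 20 mM labelled glycerol and 2 mM glutamine. Every later change will be glucose-free too. I'll harvest at about six hours, compare viability and bacterial counts with a glucose-fed infection, and confirm enrichment in an aliquot before storing the batch.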